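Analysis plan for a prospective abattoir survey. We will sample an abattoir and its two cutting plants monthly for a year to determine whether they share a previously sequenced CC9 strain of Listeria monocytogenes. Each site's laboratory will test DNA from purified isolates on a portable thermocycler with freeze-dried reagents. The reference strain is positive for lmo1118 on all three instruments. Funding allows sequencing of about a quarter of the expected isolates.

Exclusion will require positive assignment to another clonal complex, because near-identical relatives of a positive reference can lack lmo1118. Each laboratory will run known positives and negatives at working DNA concentrations and set Ct cutoffs just above its early true positives. CC9-negative isolates will be tested for other local complexes, commonest first, with intermediate signals left unassigned. After species confirmation, unassigned isolates will receive reserved sequencing slots. Remaining slots will cover marker positives across sites and months, plus a few exclusions. Genome-wide distance will define sharing, and unsequenced candidates will be reported as unresolved.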